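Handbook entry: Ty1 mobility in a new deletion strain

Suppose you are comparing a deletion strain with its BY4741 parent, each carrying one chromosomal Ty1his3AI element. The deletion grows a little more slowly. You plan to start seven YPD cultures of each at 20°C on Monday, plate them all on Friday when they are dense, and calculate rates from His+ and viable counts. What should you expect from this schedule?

Expect Friday's apparent rates to be low. Early stationary cultures can give values roughly sixfold below mid-exponential ones, for reasons that remain unsettled. The His+ fraction is therefore an unreliable running total, and the schedule can affect it as much as your deletion does.

1. Inoculate at 5,000 cells/mL and grow at 20°C, so that all cultures share a starting point.
2. Harvest in mid-exponential phase, around Wednesday. Apparent rates are higher then, although they are not known to be closer to the true insertion rate. Collect more volume, because there are fewer cells per mL.
3. Let the deletion strain grow longer, until it reaches the parent's harvest density. This approximately matches their doublings.
4. Plate for His+ and viable counts immediately. Never refresh an overgrown culture overnight at 30°C for this assay, because regrowing stationary cells can substantially lower their His+ fraction.
5. Record the phase and the doublings, calculated as log2(harvest density/starting density), so that others can interpret your rates.

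Compare the strains only when those records match.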